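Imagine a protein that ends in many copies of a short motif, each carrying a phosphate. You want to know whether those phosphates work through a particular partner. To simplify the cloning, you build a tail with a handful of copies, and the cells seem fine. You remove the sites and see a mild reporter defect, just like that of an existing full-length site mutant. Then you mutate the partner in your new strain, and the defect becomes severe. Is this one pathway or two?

Most of you will say two, but you cannot tell yet. You changed three things, and the third was the number of repeats. A long tail may let the cell tolerate two lesions in the same pathway, while a short tail leaves it unable to cope. Your reassuring controls all had a working partner, so they never tested this.

What you must make is the double mutant at native repeat number, with every repeat substituted, at the gene's own locus. Two lengths, two site states and two partner states give eight strains. Assay them together. The short, unsubstituted tail with the mutant partner tells you whether shortening is enough to produce the interaction.

Now take each length separately and call the single-mutant frequencies a and b. With negligible background, expect a + b − ab for independence and roughly the larger frequency for epistasis. Use biological replicates, because these can be hard to separate.

If the native tail shows epistasis, favor one pathway, however dramatic the short tail looks. Evidence for this reversal comes from one protein pair, so we do not know how common it is. Test your own pair.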